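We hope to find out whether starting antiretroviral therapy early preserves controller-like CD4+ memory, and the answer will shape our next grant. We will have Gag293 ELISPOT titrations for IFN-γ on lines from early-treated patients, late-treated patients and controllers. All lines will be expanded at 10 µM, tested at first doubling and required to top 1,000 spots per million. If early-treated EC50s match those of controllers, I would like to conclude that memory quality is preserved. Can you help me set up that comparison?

A match in EC50 would not support that conclusion, because treated-patient lines generally match controllers on that measure anyway. The groups part at 50 nM and below, where around two in three controller lines remain positive and few treated-patient lines do. Whether early therapy preserves this feature is what you need to test.

Take each titration from 4 µM down to about 10 pM, and beyond if a line has not yet gone negative. Run several wells without peptide and confirm similar backgrounds in all three groups. Compare the lowest concentration giving at least twice background, as well as EC50.

Next, separate sensitivity from magnitude. Strong responders stay above threshold at lower doses, so early therapy could shift the endpoint just by preserving a larger response. Normalize each background-subtracted curve to its own peak and compare the groups using every line.

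If early-treated lines share the controllers' low-dose advantage over late-treated lines after normalization, report that with EC50 as support for preserved avidity. If all three groups overlap, judge avidity by EC50 and make any claim about magnitude separately.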